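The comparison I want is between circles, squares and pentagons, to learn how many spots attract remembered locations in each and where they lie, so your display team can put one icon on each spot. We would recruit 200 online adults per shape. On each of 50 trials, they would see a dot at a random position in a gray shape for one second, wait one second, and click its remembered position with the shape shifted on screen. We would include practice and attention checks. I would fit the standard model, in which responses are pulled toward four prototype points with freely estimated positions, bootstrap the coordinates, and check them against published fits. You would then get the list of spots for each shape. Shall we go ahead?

A model with four prototypes returns four spots whatever people remember. Freeing the coordinates lets the spots move, but their number is one of the things I am supposed to discover. If a pentagon has an attractor near each corner, four points must merge or omit some, and a fitted point could land between two real ones. Bootstrapping would only show how consistently I get that compromise, and agreement with published fits could reflect the same assumption. The display team could end up placing icons where nothing attracts memory.

Shifting the shape removes the screen as a reference, but it also adds a movement that might drag clicks in one direction. Provided the shifts vary in direction, that pull should average out in shape coordinates, leaving mostly noise.

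The outline also does more than define the shape, since it confines the responses and could make errors near an edge point inward. That effect should be limited to a band about as wide as the click error. It would not by itself make responses converge from all sides on a distinct spot, so I can distinguish it from attraction.

Online testing brings different screens and pointing devices. Scaling coordinates to the shape handles much of that, and 200 people completing 50 trials gives 10,000 responses per shape. Divided into 100 patches, that is about 100 responses each, making the uncertainty in a local mean roughly a tenth of the trial scatter, or somewhat more given individual differences. That should reveal any substantial pull.

I would keep the experiment but replace the four-point analysis, as I am confident it cannot establish the count. I would map the average displacement from true to remembered position across each shape, with no preset number of attractors, and locate where those displacements converge. I would choose the smoothing using held-out participants and give your team only the spots that recur when participants are resampled, however many that turns out to be.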